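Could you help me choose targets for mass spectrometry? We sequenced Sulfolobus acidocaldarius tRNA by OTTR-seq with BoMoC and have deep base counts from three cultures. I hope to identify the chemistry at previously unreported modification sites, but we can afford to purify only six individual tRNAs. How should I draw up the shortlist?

Shortlist sites only when mismatches surpass 10% at a genomic G or C, or 5% at A or U. Also demand Benjamini–Hochberg adjusted p < 0.05 against the matching base's 75th-percentile rate. Ordinary G/C positions often clear 5%, reach significance and recur across cultures, so a blanket 5% rule could waste your purifications.

Save the weaker significant sites as moderate-confidence reserves. Because these thresholds are provisional, graph your rates by base first, then choose six tRNAs whose new sites stand well clear of their own base's background.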